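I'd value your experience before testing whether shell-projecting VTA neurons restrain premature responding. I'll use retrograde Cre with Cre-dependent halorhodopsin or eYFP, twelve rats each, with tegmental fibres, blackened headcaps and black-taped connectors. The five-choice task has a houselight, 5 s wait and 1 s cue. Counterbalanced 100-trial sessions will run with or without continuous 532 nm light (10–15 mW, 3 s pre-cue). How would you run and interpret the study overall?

Let's start with what optogenetic silencing assumes: a defined cell population, tissue that tolerates the light, and behaviour that the light itself doesn't steer. A rat watching for a brief flash strains that last assumption, since green leakage could distract it or announce the cue. But we have blackened caps, taped connectors and a houselight, so any glow should be faint. To fool us, it would also have to affect halorhodopsin rats more than identically illuminated eYFP rats, which is unlikely. The same comparison covers modest heating from three-second pulses.

Next, silencing is easiest to read in cells that resume firing quietly, whereas these neurons may rebound. Our light ends at cue onset, though, when that trial's chance for a premature response has passed. Rebound could affect accuracy or latency, but it would need substantial carryover between trials to drive our main measure. A brief ramp-down is a cheap precaution.

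So we can run this as designed. We train to stable performance, habituate to tethering, and confirm expression, fibre placement and suppression of firing. Our main test is the virus-by-light interaction on premature responses per trial initiated, especially during the final three seconds of the wait, read alongside omissions, accuracy and reward latency. A selective increase in halorhodopsin rats supports restraint. A decrease, quite plausible given accumbens dopamine's invigorating role, suggests these neurons promote premature responding. Either conclusion applies to shell-projecting VTA neurons collectively, since we selected them by projection and not by transmitter.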